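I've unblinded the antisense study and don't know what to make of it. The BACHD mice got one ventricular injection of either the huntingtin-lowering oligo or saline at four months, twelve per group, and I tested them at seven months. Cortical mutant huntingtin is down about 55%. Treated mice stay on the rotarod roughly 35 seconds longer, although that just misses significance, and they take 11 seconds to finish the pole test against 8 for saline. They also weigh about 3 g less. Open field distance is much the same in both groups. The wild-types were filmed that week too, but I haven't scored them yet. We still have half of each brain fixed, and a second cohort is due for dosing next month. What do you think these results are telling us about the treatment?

The oligo hit its target and may be helping, but motor benefit is unproven. Being 3 g lighter could itself improve rotarod performance. The slower pole time could also be improvement, because untreated BACHD mice can descend faster than wild-types, possibly through sliding or poor braking. That varies between labs, so check it against your wild-types first. Unchanged open field distance argues against general sluggishness.

Have someone blinded score all the pole videos for turning, pauses and slides. If wild-types climb down in about 11 seconds or longer, that favors rescue, especially if treated mice slide less than saline mice. If wild-types climb cleanly in eight, consider a treatment side effect. Reanalyze rotarod with weight as a covariate.

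Stain the fixed halves for Iba1 and GFAP, since lower weight could reflect either huntingtin lowering or toxicity. For next month's cohort, make rotarod or beam slips the primary endpoint, and add a control oligo, baseline testing, weekly weights and, if possible, more mice.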